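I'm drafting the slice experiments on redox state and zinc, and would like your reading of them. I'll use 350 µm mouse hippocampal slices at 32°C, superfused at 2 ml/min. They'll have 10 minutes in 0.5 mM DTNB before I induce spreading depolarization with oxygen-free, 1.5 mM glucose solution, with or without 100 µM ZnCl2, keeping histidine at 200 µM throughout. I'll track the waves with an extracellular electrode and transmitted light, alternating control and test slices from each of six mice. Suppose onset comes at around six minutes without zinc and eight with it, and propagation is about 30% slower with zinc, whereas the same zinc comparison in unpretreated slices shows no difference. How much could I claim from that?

I'll follow the zinc from the reservoir. With 200 µM histidine, most of the 100 µM is complexed, leaving very roughly 10 µM free. That helps keep it in solution and provides an exchangeable supply. Histidine is the same throughout, so it limits how I describe the dose without creating a difference between groups.

Next the zinc enters the slice, where proteins bind it and cells take it up. Bath exchange and diffusion take minutes, so the centre may see less than the surface by onset. That would tend to understate inhibition. DTNB could alter this step by oxidizing thiols that would otherwise bind zinc, leaving more free, or it could make a target more sensitive. Those are both ways for oxidation to reveal a zinc effect, and these recordings can't separate them.

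Could DTNB itself slow the wave? It could, for instance by oxidizing NMDA receptors, but the six-minute and eight-minute slices both received it. To produce a two-minute gap and 30% slowing, its effect would have to differ systematically between alternated, identically pretreated slices, which is unlikely. Comparing the two zinc-free groups will show any baseline shift.

Provided the zinc effect differs between pretreatments when tested directly across the six mice, I could claim that after DTNB, added zinc delays spreading depolarization by about a third and slows it by about 30% in this ischemia-like model, with no detectable effect in untreated slices. That supports redox-dependent zinc inhibition. I'd report the dose as 100 µM total zinc with 200 µM histidine, and leave the molecular target and the role of endogenous zinc open.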